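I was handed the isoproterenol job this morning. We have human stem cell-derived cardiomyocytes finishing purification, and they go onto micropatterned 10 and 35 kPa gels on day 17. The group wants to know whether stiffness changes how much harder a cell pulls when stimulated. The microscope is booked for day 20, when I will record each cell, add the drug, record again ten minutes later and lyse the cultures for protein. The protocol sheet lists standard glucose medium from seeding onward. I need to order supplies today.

Seeing glucose next to 35 kPa makes me pause. Putting lactate-purified cells back on glucose buys early size and strength, but over the following weeks isolated cells can fade and die earlier, and stiff gels make that worse. Were I revisiting them on days 30 and 40, I would simply keep feeding the glucose-free lactate purification medium throughout.

How long do mine have to last, though? My two recordings are ten minutes apart, and the cultures become lysate that same day. There are no later weeks in which to lose them. Glucose is adequate, and I will order what the sheet says.

Both stiffnesses will get the same medium lot. I will divide each cell's stimulated force by its baseline and take the geometric mean of those ratios for each stiffness. I also need to watch for cells escaping the pacing once the drug is in.

Should anyone request a chronic version, I will first try both feeds on both gels for its whole length, since the lactate advantage has not been consistent between laboratories.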